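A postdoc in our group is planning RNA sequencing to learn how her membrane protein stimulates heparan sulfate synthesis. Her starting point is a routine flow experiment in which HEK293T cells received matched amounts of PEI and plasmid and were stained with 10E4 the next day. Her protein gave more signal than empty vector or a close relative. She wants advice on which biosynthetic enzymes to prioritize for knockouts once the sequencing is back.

Choosing enzymes assumes that the cells have gained heparan sulfate, and her experiment has not established that. PEI promotes uptake of surface proteoglycans, so the controls may have fallen while her protein held the signal nearer normal. Equal PEI doses would not reveal this. Neither would the relative, which may simply lack the protective activity. She could spend months looking for extra synthesis that never occurred.

Before ordering libraries, she should repeat the three transfections using Lipofectamine as the deciding comparison, with a PEI set and untreated cells beside them. All samples should be collected at once, without trypsin, and stained with 10E4.

Her first check is each empty vector against untreated cells. The PEI sample shows how much signal her protocol removes. The lipid sample must show unchanged staining, which cannot be assumed because cationic lipids also interact with proteoglycans. If it fails, she should use electroporation or stable inducible expression. Next she should confirm that her protein reaches similar surface levels with either reagent, using a probe with no affinity for heparan sulfate.

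For each reagent, she then divides the background-subtracted test median by the corresponding empty-vector value to obtain R. The difference log(R with PEI) − log(R with lipid), with a confidence interval across separate transfections, estimates how much the effect depends on delivery.

The outcome determines the next project. A rise with both reagents that also passes untreated cells supports a higher resting level, and synthesis becomes one reasonable explanation to pursue. A rise confined to PEI that approaches the untreated level suggests protection. She should then postpone the enzyme knockouts, describe the effect as PEI-dependent, and measure internalization directly, since shedding and epitope masking are also possible.

The precedent for protection is slim and its mechanism is inferred, but checking costs far less than the sequencing.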